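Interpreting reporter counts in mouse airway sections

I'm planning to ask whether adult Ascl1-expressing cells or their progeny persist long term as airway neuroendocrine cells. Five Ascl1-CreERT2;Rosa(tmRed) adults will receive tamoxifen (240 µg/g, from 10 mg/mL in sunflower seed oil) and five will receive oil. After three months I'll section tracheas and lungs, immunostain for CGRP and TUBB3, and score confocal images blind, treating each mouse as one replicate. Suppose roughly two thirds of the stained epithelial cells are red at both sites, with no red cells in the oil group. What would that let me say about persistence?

The detail that stands out is the third of the neuroendocrine cells that are not red. Tamoxifen-induced recombination is rarely complete, so these could be original cells that escaped labelling, or they could be replacements from an unlabelled source. A single time point cannot distinguish the two.

That would matter if you wanted to measure turnover or claim that another lineage contributes. Your question, though, rests on the red cells. Missed recombination leaves cells unlabelled and cannot create red ones, so it can only make you underestimate the contribution of the Ascl1 lineage. The absence of red cells in the oil group argues against tamoxifen-independent recombination as their source. Tamoxifen can go on labelling for days to a few weeks after a dose this size, but that still leaves most of your three months as a true chase.

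You could therefore say that cells expressing Ascl1 in adulthood around the time of dosing, or their progeny, persist for about three months as CGRP- and TUBB3-positive neuroendocrine cells in both trachea and lung. They account for roughly two thirds of that population at the end of the chase, and this is a lower bound on the lineage's contribution. The figure is a share of the cells present at harvest, so it should not be worded as two thirds of the original cells surviving. Because the label is inherited, it covers both long-lived cells and their descendants, just as your question does.

Report the red fraction for each of the five treated mice, separately for trachea and lung, with the mean, the spread and the number of cells scored, alongside the zero counts in the oil controls. The experiment as planned would give you good evidence of long-term persistence.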